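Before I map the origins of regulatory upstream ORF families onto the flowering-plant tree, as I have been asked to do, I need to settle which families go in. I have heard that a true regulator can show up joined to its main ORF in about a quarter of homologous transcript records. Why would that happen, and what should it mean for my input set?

The usual first move would be to blame misannotation and delete such families, but that could erase a regulator from my tree. Alternative splicing probably explains the fusions, although faulty transcript models or chance matches might contribute. The quarter is known from one family, the S-adenosylmethionine decarboxylase uORF, and suspected fragments can equal it.

I will divide fused records by fused plus separate, requiring ten or more. Taking 0.3 as a usable limit, not a proven optimum, I will map conserved families below it and show widely fused or marginal ones as uncertain.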